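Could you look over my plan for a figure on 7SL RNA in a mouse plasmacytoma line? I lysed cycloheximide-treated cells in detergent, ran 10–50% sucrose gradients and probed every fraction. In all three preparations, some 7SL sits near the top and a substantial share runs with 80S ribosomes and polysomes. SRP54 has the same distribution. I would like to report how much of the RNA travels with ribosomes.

Go ahead with the gradients you have. Strong formaldehyde fixation is needed when a fragile complex falls apart during lysis or centrifugation, typically leaving the RNA at the top, separated from its protein partners. Your 7SL reaches the ribosomal fractions together with SRP54, so this complex survives native conditions.

For each preparation, sum the signal at 40S and heavier and divide by the total across the gradient. Plot the three values, show the RNA and protein profiles beneath the absorbance trace, and describe the result as the share comigrating with ribosomes.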